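Where does a wrong assumption go when a model still fits? A polymer film flattens faster if it slides over its support. Set sliding to zero, and the fit explains the speed with a falsely low viscosity.

Likewise, dividing a rat's pause after eating by meal size assumes no baseline wait and no leftover food, so small meals look unduly satisfying. In both cases, the estimated quantity inherits the error of the imposed one.

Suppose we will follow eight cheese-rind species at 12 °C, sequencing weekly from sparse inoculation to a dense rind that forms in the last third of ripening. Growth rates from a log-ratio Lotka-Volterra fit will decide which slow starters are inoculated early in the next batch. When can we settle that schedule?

This fit imposes a constant total on a multiplying community, leaving its coefficients to compensate. Load corresponds to the ignored sliding or leftovers, but which coefficient suffers cannot be deduced from those cases. In sparse evidence from mouse guts, growth rates can lose all agreement with absolute fits, probably by absorbing the omission. Interactions fare reasonably, although load multiplies only them, and perturbation effects fare best. If rinds behave similarly, we could favour the wrong starters.

Before scheduling, measure cells per square centimetre and divide by the overall mean. If the variance approaches or exceeds 1, set the log-ratio growth rates aside. Fit absolute abundances too, using ridge for both, and see whether the growth rankings agree.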